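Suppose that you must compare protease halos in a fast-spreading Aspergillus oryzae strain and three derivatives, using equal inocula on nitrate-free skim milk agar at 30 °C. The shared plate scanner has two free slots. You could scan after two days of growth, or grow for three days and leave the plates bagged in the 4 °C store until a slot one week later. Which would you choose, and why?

Model answer. One might fear that stored plates would dry out, but these will be bagged. The more important consideration is that the producer and its effect spread across the same surface at the same time. While both are moving, the producer can obscure the effect. Looking sooner doesn't necessarily help, since the effect also needs time to build up. A useful schedule would stop one process while allowing the other to proceed.

In this experiment the mycelium occupies milk agar that its enzymes have just cleared. At two days the colonies will be smaller, but they may also have released little protease. All four strains could show slight or absent margins, and a real difference in secretion would be missed.

The later slot is better, owing to a particular property of this system. At 4 °C, A. oryzae essentially stops spreading, whereas the protease it has already secreted continues to diffuse and digest. The week of storage thus brings out a halo that growth would otherwise keep covering.

I would spot about 1,000 conidia on replicate plates of equal depth, grow them for three days, and draw round each colony before the seven cold days. At scanning, I would check that the colonies still match their outlines and that an uninoculated plate is still opaque. For every strain I would then report the colony and clearing diameters on day ten, taking half their difference as a rough index of secretion.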